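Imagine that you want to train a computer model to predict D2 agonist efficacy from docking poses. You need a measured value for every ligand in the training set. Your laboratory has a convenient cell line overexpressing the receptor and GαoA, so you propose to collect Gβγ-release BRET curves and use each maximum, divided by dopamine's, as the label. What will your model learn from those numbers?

It may learn to answer "one" every time. In this kind of assay, a very weak agonist can finish just as high as dopamine. The curves sit far apart along the concentration axis, yet their tops line up, and the tops are all you were going to give the model.

Now, laboratories do get differing results, so test your cells before labelling anything. Take aripiprazole, which we know is a weak partial agonist, and run it beside dopamine to about 10 µM. Do that for GαoA and for arrestin recruitment with extra GRK2, using the same read time. If the two drugs finish level in an assay, its heights cannot teach your model efficacy. If aripiprazole finishes well short, the lower plateaus are informative, though stronger partial agonists may still bunch at the top.

Why bring in arrestin? Its maxima fan out from about a tenth of dopamine's to the whole response, giving the model differences to learn. So confirm that separation, train on the arrestin maxima, and call the output arrestin efficacy.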